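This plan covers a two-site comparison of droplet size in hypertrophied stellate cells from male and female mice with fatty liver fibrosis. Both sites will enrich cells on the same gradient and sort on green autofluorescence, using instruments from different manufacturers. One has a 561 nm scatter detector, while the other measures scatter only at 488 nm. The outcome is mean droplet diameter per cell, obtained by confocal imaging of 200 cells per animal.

Both sites will impose a side-scatter maximum and retain the medium band of green-bright single cells. Events above that band mostly yield opaque cells with no measurable droplets, which a post-sort fluorescence check would nevertheless count as successes.

Scatter will be viewed linearly against log green intensity, since logarithmic scatter crowds the bands together. The equipped site will use 561 nm scatter as a precaution against droplet fluorescence, although the size of that benefit is unknown. The other will use 488 nm. The fluorescence threshold will exclude dim events and healthy-liver background.

Support for the boundary comes from a single model and instrument, and channel numbers are not portable. Each operator will therefore test-sort medium and high bands, grade 100–200 cells from each as intact, opaque or non-fluorescent, and fix the maximum where opaque cells begin to prevail.

We anticipate approximately half intact cells and will sort at least 200/(f × r) events per animal, using the local intact fraction f and recovery r. Only visibly intact cells imaged on the sorting day will enter the analysis.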